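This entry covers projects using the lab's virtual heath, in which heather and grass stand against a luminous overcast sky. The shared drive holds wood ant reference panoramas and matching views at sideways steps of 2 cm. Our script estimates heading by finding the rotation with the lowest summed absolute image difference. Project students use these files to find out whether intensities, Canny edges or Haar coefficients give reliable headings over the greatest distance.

1. Build the main baseline first by setting sky to zero in both greyscale views, preserving all other values. Bright sky probably makes raw pixels track unstable nearby outlines, whereas edges and wavelet details already suppress it. Correcting this can reverse the ranking.
2. Check that the renderer's mask excludes bright ground and that zeroing lowers skyline contrast, because zero will not suit every scene.
3. Run every encoding, including raw greyscale, at 0.5, 1, 2 and 4°/px. Use first-level vertical Haar magnitudes, adding horizontal ones at coarse settings. Wavelets benefit from fine, distant detail, which downsampling removes.
4. Record the displacement at which 10% of locations miss by more than 22.5°. Try other limits so that the ranking does not hang on one choice.
5. Add 5° and 10° of pitch and roll, then an obstruction, since each encoding has different weaknesses. Evidence across habitats is thin, so remeasure whenever the vegetation changes.
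6. Claim an improvement only over the masked baseline. Beating raw greyscale may reflect sky handling alone.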